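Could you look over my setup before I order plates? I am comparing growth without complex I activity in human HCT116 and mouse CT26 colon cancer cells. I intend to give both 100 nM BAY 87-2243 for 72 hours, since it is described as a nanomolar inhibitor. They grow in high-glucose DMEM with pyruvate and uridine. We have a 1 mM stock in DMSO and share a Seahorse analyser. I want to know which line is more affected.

Establish a separate dose for each line first. At 100 nM, CT26 could look indifferent simply because its complex I is still working. Full blockade may take around 1 µM in human cells and tens of micromolar in mouse cells, although evidence for a species rule is slim.

1. Run a Seahorse series from 10 nM to at least 20 µM. After baseline readings, inject drug, oligomycin, FCCP at each line's optimum, and rotenone plus antimycin A.
2. Correct every FCCP rate by subtracting its rotenone/antimycin rate. Take the smallest concentration at which corrected treated divided by corrected vehicle is about zero. Basal readings can suggest full blockade too early.
3. Remake your stock. Delivering 20 µM in 0.1% DMSO takes 20 mM, so check that it dissolves.
4. Grow each line beside its NDUFS3 knockout for 72 hours in your medium, with and without drug. Even a high dose is acceptable if the knockout is unaffected.
5. Verify in permeabilized cells that the drug stops ATP synthesis on pyruvate/malate and spares it on succinate.

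Then compare growth, with each line at its own dose.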